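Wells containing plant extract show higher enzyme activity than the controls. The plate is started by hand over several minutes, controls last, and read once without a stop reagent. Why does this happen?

Most likely the extract wells have simply been reacting for longer. You start them first, nothing stops the reaction, and the reader measures the whole plate within seconds, so they have extra time to make product. If the controls get 15 minutes and the extracts get 18, an inactive extract reads as 120% activity. That bias can also hide real inhibition.

The quickest check is to reverse the order, or put identical controls at the beginning, middle and end. If the early controls read high too, timing is responsible.

For the next plate, I'd do the following:

- Prewarm the plate and reagents, then start the reactions with a multichannel pipette, with controls in every group you start.
- Read every 30 to 60 seconds for about ten minutes and compare slopes over the linear portion, which removes the effect of start time.
- If you need an endpoint, add a suitable stop reagent in the same order and at the same pace as you started. Failing that, run only a few columns at once.

If the excess survives, the next suspect is colour or turbidity from the extract, or its reaction with the detection reagent. Subtract a blank containing extract and all reagents except enzyme at each concentration, incubated for the same time. If that blank rises only when substrate is present, the extract may contain its own enzyme, which boiling should usually abolish.

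After that, consider whether the extract protects dilute enzyme or shifts the conditions in its favour. Match pH and solvent, and see whether 0.1 mg/mL BSA in all wells closes the gap.

If you recorded the start times and the reaction was linear, you can roughly rescue the existing data by dividing each blank-corrected signal by its actual reaction time. Rerun the plate before reporting either activation or inhibition.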